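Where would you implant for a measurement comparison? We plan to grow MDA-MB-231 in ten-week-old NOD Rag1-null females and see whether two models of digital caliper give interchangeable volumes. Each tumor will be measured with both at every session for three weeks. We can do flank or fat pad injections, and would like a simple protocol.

A claim of interchangeability from one location makes me check what is being compared. Surrounding tissue can hide differences between hosts: for this line, strain effects may show only in the flank, and a stromal gene's effect only in the fat pad. That is why host comparisons need both.

You have no host contrast to hide. There is one strain, and each tumor serves as its own control, so whatever influences its growth is shared by both readings.

Use the flank, which is accessible and supports robust growth in NOD. Inject 2.5 million cells in 100 µL of phosphate-buffered saline, alternate which caliper goes first, and analyze the paired differences, allowing for repeated measurements of each mouse.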